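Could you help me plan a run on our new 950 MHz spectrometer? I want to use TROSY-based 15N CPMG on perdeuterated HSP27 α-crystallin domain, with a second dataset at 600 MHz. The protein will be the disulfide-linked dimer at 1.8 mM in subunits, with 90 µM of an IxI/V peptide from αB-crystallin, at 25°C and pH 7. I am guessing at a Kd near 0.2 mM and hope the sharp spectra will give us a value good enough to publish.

Reserve some protein and peptide for a titration, because that will matter more than the higher field. When IxI/V binding to this domain is fitted with a common R2 for free and bound protein, the curves and shift differences look excellent while Kd comes out around ten times too high. Interconversion between bound conformations is the probable culprit, and deuteration and TROSY would not remove that kind of broadening.

Your concentrations show how sensitive the answer is. A Kd of 0.2 mM implies a bound fraction, pB, of about 4.5%. A fit that found half of that would give a Kd above 2 mM.

First, measure both stock concentrations carefully. Having less peptide than you think lowers pB too, and a constrained fit would mistake this for a change in relaxation.

Second, follow a titration by HSQC to about 95% saturation in the same buffer. That takes free peptide at about 19 times Kd, or nearly 4 mM if your guess holds. Fit the Kd and note whether groove peaks remain weak. If they do, see whether the lineshapes require a large bound R2 after allowing for free-bound exchange.

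Third, fit both dispersion datasets conventionally and compare the two affinities, however sharp the spectra appear.

Fourth, if they disagree and the peaks remain weak, calculate pB = [B − √(B² − 4PL)]/(2P). Here P is 1.8 mM, L is 0.09 mM, and B is P + L + the titration Kd. Hold pB there and let bound R2 vary. The shifts should barely move. CPMG then no longer measures Kd independently, and better rates are not guaranteed.

Finally, try freeing pB with bound R2 set from the lineshapes. Treat this as a tentative check, because the pulse train can suppress part of that linewidth. If Kd moves to the titration value, keep unequal R2 and publish the titration affinity. Otherwise, revisit the active peptide concentration and the two-state model before reporting kinetics.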